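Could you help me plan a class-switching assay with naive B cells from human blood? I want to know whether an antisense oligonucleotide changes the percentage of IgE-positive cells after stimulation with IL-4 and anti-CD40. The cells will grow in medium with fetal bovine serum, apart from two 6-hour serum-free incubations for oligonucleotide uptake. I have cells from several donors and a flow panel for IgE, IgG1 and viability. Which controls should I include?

The usual design leaves untreated cells in growth medium and takes steady IgG1 as evidence that delivery is harmless. That could make a medium effect look like an oligonucleotide effect. In mouse splenic B cells given these stimuli, two 6-hour periods without serum lower the IgE-positive fraction while IgG1 barely moves. Fetal bovine serum provides glucocorticoid activity that supports their switching to IgE. It isn't established that human cells behave the same way, so check yours first.

1. Stimulate each donor's cells as planned, then divide them into two sets without oligonucleotide.
2. Put one set through both serum-free incubations. Wash the other identically, but incubate it with serum. Keep IL-4 and anti-CD40 present in both.
3. Return both sets to growth medium after each incubation, and compare the IgE-positive percentage of live B cells at your normal endpoint. A consistent drop without serum means your assay is affected, whatever IgG1 does.
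4. If there is a drop, try the supplements that work in mouse cultures during both incubations. There, 2% B-27, which contains corticosterone, restores IgE fully. It also contains albumin, so if your delivery step cannot accept added protein, try 100 ng/mL corticosterone or dexamethasone.
5. Check the supplemented cells against the washed cells kept in serum to see how well the rescue carries over.
6. In the main experiment, give the targeting and control oligonucleotide wells the same washes, serum-free periods and dose of any supplement.

The comparison in step 3 matters most. Simply adding steroid and seeing more IgE cannot replace it, because steroid raises IgE in mouse cultures even when serum is present. Run the split before using any oligonucleotide, and let that result decide whether your delivery medium needs supplementing.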